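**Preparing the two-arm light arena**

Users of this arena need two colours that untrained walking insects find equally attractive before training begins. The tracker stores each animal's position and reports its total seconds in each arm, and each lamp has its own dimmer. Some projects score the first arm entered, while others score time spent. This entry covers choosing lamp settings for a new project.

1. Fix your readout and trial length first. Equalising time tends to dim whichever light holds insects longer until it loses the first choice, and the match holds only for that duration.
2. Test several intensity ratios and fit your readout against log ratio. Choose the point giving half the first entries or half the arm time, as appropriate, because these points can differ.
3. With fresh insects, check first entries and plot occupancy every second, because totals hide opposing biases. If the curves separate and cross, change colours or use measured control baselines.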